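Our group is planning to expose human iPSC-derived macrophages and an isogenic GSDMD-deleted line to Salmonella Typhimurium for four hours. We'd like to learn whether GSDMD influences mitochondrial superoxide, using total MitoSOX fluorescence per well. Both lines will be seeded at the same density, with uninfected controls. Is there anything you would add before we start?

Your lines may lyse unequally, in which case matching fluorescence wouldn't exclude a GSDMD effect. Glycine protection isn't validated for this assay in human cells, so pilot every group with and without 5 mM glycine, maintained from one hour before infection. Record LDH, cell counts and MitoSOX.

Negligible lysis means you can drop glycine. For persistently unequal LDH, first try a shorter or lighter infection. For unequal counts or shifted uninfected fluorescence, confirm by imaging single cells. If glycine equalizes LDH and counts with uninfected fluorescence unchanged, keep it and present both conditions.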